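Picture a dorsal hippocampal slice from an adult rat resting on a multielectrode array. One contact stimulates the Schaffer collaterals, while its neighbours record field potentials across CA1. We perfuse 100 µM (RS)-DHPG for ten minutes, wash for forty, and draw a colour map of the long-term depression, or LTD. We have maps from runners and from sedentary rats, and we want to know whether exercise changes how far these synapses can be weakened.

Every colour on that map comes from one point on a concentration–response curve. For dorsal LTD, the midpoint lies near 120 µM, so we have mapped roughly half the possible depression. A runner's map could differ simply because its curve has shifted sideways. More electrodes cannot resolve that, since they all share one bath.

To see the ceiling, you need about 1 mM. Better still, give separate, anatomically matched slices vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM, freshly dissolved in saline with the pH checked.

At matched contacts, find the gradient of EPSP slope against fibre volley amplitude, and take its percentage fall as LTD. Average within each slice. Now fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and h is free. Test maximum and EC50 separately between groups with extra sum-of-squares F tests.

My numbers are provisional, so check that 1 and 3 mM agree and the plateau is well defined. Check also that volleys stay steady and that blocking both mGlu1 and mGlu5 prevents the depression, because millimolar selectivity is unproven.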